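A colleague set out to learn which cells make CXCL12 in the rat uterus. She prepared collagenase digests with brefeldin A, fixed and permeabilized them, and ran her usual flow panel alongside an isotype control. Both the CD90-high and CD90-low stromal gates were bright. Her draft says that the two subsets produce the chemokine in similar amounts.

**Review:** Similar brightness does not establish similar production. Either subset could be coated with captured CXCL12, which can survive digestion and stain specifically despite brefeldin A. For now, she should report positive staining in an assay that cannot separate synthesized from surface-bound protein.

To go further, she needs paired aliquots, one stained cold and intact and the other after permeabilization, under otherwise matching conditions. After correcting each for background, she should compare subsets on total minus surface signal. That estimate is rough, and a production claim also needs supporting transcript data from each subset.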